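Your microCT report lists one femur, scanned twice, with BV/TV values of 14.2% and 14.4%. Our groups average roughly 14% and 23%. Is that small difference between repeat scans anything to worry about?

No, that is normal repeatability. The scans differ by 0.2 percentage points, or about 1.4% of the value, which slight repositioning or a small shift in the analysed region can easily produce.

Your groups differ by about nine points, some 45 times as much, so carry on with the analysis. Just count that femur once, using either the first scan or the mean of the two.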